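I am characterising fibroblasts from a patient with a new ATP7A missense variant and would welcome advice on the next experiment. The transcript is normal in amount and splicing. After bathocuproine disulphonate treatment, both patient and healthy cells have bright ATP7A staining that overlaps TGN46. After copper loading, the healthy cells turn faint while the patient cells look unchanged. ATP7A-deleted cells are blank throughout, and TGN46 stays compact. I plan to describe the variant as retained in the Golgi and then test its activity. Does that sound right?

Yes, your images support that description. The ATP7A stain becomes ambiguous when a missense line with normal RNA shows nothing under either copper condition. Dispersed protein can then pass for missing protein, and it takes a Western blot to separate them. Your patient cells have a bright, specific Golgi signal, so the protein is demonstrably there and you need no blot to settle its presence.

Score the overlap with TGN46 in replicate cultures at fixed imaging settings. The fading in healthy cells shows that your copper treatment worked, and the blank deleted cells establish antibody specificity. A signal that persists under those conditions indicates trapping in the trans-Golgi network.

Next, express the variant cDNA in yeast lacking the copper pump Ccc2, alongside wild-type ATP7A and empty vector. Confirm expression and compare growth under iron limitation. Trapped variants tend to be inactive, although that trend rests on few lines, which makes your own assay worthwhile. Neither the staining nor the yeast result establishes this patient's prognosis or response to copper treatment.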